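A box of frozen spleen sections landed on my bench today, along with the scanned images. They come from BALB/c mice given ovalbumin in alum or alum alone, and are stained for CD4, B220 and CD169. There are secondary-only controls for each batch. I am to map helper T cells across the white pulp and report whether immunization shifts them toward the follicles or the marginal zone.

I will outline the compartments first, with the CD4 channel hidden and the groups coded, because every density depends on those borders. B220 gives me the follicles, the central arteriole locates the T-cell sheath, and the CD169 ring marks the inner edge of the marginal zone.

Can I read CD4 in that zone in the ordinary way? In a rat I could not, as most of the B cells there have CD4 on their own surface, many at T-cell brightness. These sections are from BALB/c mice, however, and mouse marginal zone B cells are CD4-negative. The existing stain will do, and I have no reason to order more antibodies.

I will set one threshold per batch using the controls, then score small, round, CD4-bright, B220-negative cells as helper T cells. Dividing each count by its compartment's area gives cells per square millimeter. I will average the fields within each animal and compare the groups with the mouse as the unit of analysis.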